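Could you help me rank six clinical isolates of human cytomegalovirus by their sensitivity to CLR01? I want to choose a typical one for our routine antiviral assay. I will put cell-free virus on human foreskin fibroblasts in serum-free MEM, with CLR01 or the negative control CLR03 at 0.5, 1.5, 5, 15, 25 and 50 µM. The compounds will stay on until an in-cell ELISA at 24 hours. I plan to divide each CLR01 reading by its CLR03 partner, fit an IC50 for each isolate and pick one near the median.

Your two highest denominators come from wells containing 25 and 50 µM CLR03. In these cells and this medium, CLR03 lowers metabolic viability within a day once it passes about 17 µM, even though CLR01 is tolerated at 50 µM. If that also lowers the ELISA signal, your ratios will rise and CLR01 will look weaker at the top of each curve. This could shift the fitted IC50 values and reorder isolates that lie close together. I would build the ranking as follows.

1. Keep all six CLR01 concentrations, but end the CLR03 series at 15 µM. Give each isolate its own vehicle wells, and include uninfected wells for background. CLR01 can halve cell-free infection at around 2 µM, where CLR03 is inactive, so the pairs should cover the informative part of the curve.

2. Prepare a parallel plate with the same cells, medium, doses and timing, and measure MTT signal and nuclear counts. An infection readout can look normal while viability falls, so the ELISA cannot do this job.

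3. Keep the medium serum-free. Adding 20% fetal calf serum to protect the cells would stop CLR01's antiviral activity.

4. Confirm that the CLR03 wells resemble vehicle in viability, cell number and ELISA signal. Set your criterion beforehand, for example at least 90% of vehicle for both MTT and nuclei.

5. Establish specificity for each isolate by comparing the compounds at equal doses through 15 µM.

6. Calculate remaining infection as 100 × (CLR01 − background)/(vehicle − background), and fit each IC50 to those values. Mark the 25 and 50 µM points as controlled by vehicle only, since 15 µM CLR03 is no match for them.

Rank the isolates by these vehicle-based IC50 values across independent runs, and choose one near the median whose matched pairs show specific inhibition.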